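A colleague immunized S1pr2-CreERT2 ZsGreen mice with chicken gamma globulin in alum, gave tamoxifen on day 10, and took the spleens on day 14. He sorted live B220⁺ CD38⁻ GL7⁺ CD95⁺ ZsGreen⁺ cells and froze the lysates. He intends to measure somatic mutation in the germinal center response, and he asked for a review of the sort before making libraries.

The sort suits the question. This driver causes trouble when labeled memory cells are assumed to come from germinal centers, because it also marks activated cells that become memory directly. Separating those populations takes a division-history reporter. His cells, however, are CD38⁻ GL7⁺ CD95⁺, which identifies current germinal center cells and excludes both kinds of CD38⁺ GL7⁻ memory. He should make the libraries as planned. Experience with the driver varies between labs, so he should check his post-sort purity as usual, but he needs no additional cross.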